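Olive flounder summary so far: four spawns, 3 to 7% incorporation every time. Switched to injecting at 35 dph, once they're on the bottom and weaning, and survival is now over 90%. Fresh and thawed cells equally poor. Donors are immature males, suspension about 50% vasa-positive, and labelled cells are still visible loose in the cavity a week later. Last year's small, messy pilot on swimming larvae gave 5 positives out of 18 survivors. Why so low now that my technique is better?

You are most likely injecting too late. Donor cells colonise best while the recipient's own germ cells are migrating or not yet enclosed by somatic cells, and by 35 dph that window has probably largely closed. That fits the cells lying loose in the cavity, the equally poor fresh and thawed results, and your pilot's 28%, although 18 fish give only a rough estimate.

I would go back to swimming larvae, without assuming that the youngest are best. Senegalese sole take cells better at the onset of metamorphosis than earlier or later. Flounder may differ, so test either side of that stage:

1. Split one spawn and inject at about 10, 15 and 20 dph, with 35 dph as the control. Shift or add a group to catch the start of eye migration. Record length and metamorphic stage, because development at a given age depends on temperature.
2. Keep donor preparation and dose consistent, aiming for roughly 5,000 to 10,000 cells in a small volume near the rear of the body cavity.
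3. Expect more deaths and inject enough for 30 to 40 survivors per group. Use light anaesthesia, support larvae on wet agar and transfer them in water.
4. Score three to four weeks later, counting only cells within the gonad. Choose the stage giving the most positives per larva injected, since 50% survival with 25% incorporation easily beats 90% with 5%. Confirm it on further spawns.

If the younger groups are also poor, section a few larvae at each age to see when the germ cells become enclosed, then try a higher dose. Your suspension is already good enough that further enrichment can wait.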